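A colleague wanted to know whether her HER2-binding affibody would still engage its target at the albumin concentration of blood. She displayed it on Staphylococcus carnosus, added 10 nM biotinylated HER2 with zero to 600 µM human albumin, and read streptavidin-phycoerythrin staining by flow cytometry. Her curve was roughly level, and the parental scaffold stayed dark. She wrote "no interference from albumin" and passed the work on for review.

The conclusion needs one more strain. Hundreds of micromolar albumin can brighten target-binding cells in this assay, so a level curve could be a rise cancelled by partial competition. The parental scaffold cannot reveal this, because the rise requires target binding, and subtracting its signal leaves the problem intact.

She should repeat every albumin concentration with an unrelated HER2 binder that does not bind albumin, ideally from another scaffold. She should keep the negative control and confirm that the display tag has no albumin affinity.

For each binder, she can subtract background, divide by display level, and express the result relative to zero albumin. She then divides the affibody's fold change by the reference's. A quotient near one supports her conclusion, while one well below it suggests competition, even if the raw curve is level.

The rise has been little studied, and her reference will show whether it occurs here. The quotient is an unvalidated approximation that assumes both binders brighten proportionally, so she should match their target occupancy and check a second reference.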